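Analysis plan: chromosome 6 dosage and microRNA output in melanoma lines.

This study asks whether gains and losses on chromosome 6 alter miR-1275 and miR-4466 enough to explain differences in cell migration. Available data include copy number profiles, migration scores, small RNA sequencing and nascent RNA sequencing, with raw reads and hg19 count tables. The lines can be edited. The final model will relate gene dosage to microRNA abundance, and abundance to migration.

Establish which loci supply each mature RNA before fitting any dosage model. Both sequences also match transcribed ribosomal DNA (rDNA), largely absent from hg19, so the existing tables may credit chromosome 6 with RNA made elsewhere.

1. Search a telomere-to-telomere assembly with each mature sequence. Hairpin queries can miss sources with different flanks. Expect about 2G/4^L chance hits for length L and genome size G, or 0.4 at 17 nucleotides and 0.09 at 18, and possibly more with biased composition.
2. Remap raw reads, allowing multimappers and removing rDNA filters. Quantify against a compact reference holding the annotated loci, housekeeping controls and one full 45-kilobase rDNA unit, including the intergenic spacer. Collapsing the repeats inflates their apparent per-locus signal.
3. Compare candidates by strand, using PRO-cap for starts and PRO-seq for nascent 3′ ends. Seek matching boundaries and reads extending past the shared sequence. For miR-1275, inspect the 50-nucleotide spacer promoter transcript.
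4. For miR-4466, ribosomal precursor transcription swamps run-on signal in the 5′ external transcribed spacer. Use NET-seq prepared with α-amanitin and rRNA depletion, seeking reproducible peaks about 50 nucleotides wide with predicted hairpins. Confirm boundaries in another cell type.
5. Delete each annotated hairpin, because transcription alone does not demonstrate mature output. Measure mature RNA in sequence-confirmed clones and parental cells, with a synthetic pool lacking the target as the blank. Dicer or Microprocessor depletion cannot substitute, as these RNAs can persist through it.
6. Estimate the surviving fraction as mature output from other sources divided by total mature output, approximated by the blank-corrected clone-to-parent ratio. Repeat number cannot predict this, since many copies are silent and their number varies between people.

An RNA that disappears will enter the dosage model as planned. One that largely persists will not be treated as a readout of chromosome 6. Results vary between laboratories: the origin of mature miR-1275 is disputed and that of miR-4466 is unresolved, so step 5 must be done in our lines.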